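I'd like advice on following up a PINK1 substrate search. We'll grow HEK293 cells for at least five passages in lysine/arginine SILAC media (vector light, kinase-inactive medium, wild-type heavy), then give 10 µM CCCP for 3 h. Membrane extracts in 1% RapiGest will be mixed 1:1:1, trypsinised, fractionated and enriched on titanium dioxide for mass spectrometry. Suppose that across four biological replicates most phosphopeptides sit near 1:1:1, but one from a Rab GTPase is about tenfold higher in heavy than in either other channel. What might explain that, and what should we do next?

Let's line up the channels. All three received CCCP, and kinase-inactive PINK1 looks like vector, so the increase tracks with PINK1 catalytic activity. The bulk of phosphopeptides sitting at 1:1:1 tells us the mixing was sound.

Could incomplete labelling distort this? Five passages should leave at most a few percent of the original light protein. Any unlabelled material would also move signal from heavy into light, shrinking our ratio, and would affect peptides broadly. It can't plausibly put one peptide tenfold above both other channels.

Since we sampled membranes, we should also ask whether there is simply more of this Rab in that fraction. We would need about tenfold more protein, which is a lot for a GTPase that normally has a substantial membrane pool. Its unmodified peptides in the unenriched material will tell us, but abundance is unlikely to explain most of the change.

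The more open question is which kinase adds the phosphate. Three hours is ample for PINK1 to activate another kinase or inhibit a phosphatase, and either could produce the full effect. These ratios can't distinguish those routes from direct phosphorylation.

Our best reading is a real, PINK1 activity-dependent phosphorylation of the Rab, well worth pursuing. We should first confirm the site from the fragment spectra and check whether the peptide is shared among Rab paralogues. Then we can compare tagged Rab with its alanine mutant, with and without CCCP, using targeted mass spectrometry, Phos-tag gels or a phosphospecific antibody, normalised to total Rab. PINK1 knockout and rescue will test whether it holds for endogenous proteins. Finally, we should incubate purified Rab with active recombinant PINK1, such as the Tribolium enzyme, with ubiquitin Ser65 as a positive control. Efficient phosphorylation at the same site would support a direct substrate, while modification of ubiquitin alone would point to an intermediate.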